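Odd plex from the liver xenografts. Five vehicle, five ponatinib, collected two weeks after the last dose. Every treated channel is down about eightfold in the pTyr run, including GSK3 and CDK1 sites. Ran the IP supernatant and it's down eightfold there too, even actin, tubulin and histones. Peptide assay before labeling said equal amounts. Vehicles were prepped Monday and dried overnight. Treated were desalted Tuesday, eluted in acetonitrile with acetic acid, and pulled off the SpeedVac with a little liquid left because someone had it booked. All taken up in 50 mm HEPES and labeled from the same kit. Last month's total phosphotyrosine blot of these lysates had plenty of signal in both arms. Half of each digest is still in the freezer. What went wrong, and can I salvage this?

The treated samples almost certainly labeled poorly because leftover acetic acid overwhelmed the 50 mM HEPES. TMT needs a pH around 8 to 8.5. Equal peptide input with even actin and histones down eightfold fits that, and your frozen digests should rescue it.

To confirm, search the supernatant run with TMT as a variable modification on lysines and N termini, looking for abundant unlabeled and partly labeled peptides. If labeling is complete, suspect peptide loss and repeat the assay after reconstitution.

Dry all ten remaining halves completely, adding water and drying again if they contain acid. Dissolve in 200 mM HEPES at pH 8.5 and spot each on pH paper. Label for an hour with fresh reagent at your usual ratio. Before quenching, run a small pooled aliquot, freezing the rest, and look for over 95% labeling and balanced channels. Relabel any stragglers, then quench, pool and repeat the IP. Don't normalize the old plex or relabel the pool, since its unlabeled peptides have lost their sample identity.

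The repeat is worth running even two weeks after dosing. Target phosphorylation can stay low that long after weeks of dasatinib, though ponatinib may differ. Normalize to the new supernatant's channel medians, since centering on phosphopeptides could erase a real broad decrease. To show direct kinase inhibition, you'd still want tumors collected a few hours after a dose.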